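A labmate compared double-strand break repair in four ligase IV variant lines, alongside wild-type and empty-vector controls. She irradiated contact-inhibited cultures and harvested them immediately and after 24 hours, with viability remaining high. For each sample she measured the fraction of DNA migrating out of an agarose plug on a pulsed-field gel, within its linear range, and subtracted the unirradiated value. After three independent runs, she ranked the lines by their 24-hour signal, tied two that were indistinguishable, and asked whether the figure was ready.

Her ranking can go forward. Mutant comparisons become doubtful when they rest on γH2AX or 53BP1 foci, since certain genotypes may shed both signals without rejoining their DNA. Every line then needs a physical measurement. Her gels already provide one, because migration from the plug depends on DNA fragmentation, however well the cell marks its breaks. She has no need to add comets. She should plot the individual runs, keep the tie, and show each corrected 24-hour value divided by its corrected initial value as the fraction remaining.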